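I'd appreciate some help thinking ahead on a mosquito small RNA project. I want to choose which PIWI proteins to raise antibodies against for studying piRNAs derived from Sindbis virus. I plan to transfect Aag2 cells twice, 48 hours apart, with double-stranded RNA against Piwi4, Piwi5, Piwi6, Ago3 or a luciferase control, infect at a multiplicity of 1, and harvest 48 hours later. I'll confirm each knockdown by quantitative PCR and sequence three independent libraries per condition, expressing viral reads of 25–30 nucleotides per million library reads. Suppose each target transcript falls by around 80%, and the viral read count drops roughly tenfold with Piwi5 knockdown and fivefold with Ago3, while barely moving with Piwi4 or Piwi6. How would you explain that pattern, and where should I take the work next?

Raise antibodies against Piwi5 and Ago3. The pattern indicates that they are the main producers of Sindbis piRNAs, most likely as ping-pong partners.

In that cycle, Piwi5 carries mainly antisense piRNAs beginning with uridine, and Ago3 carries sense piRNAs with adenine at position 10. Each cleaves RNA to supply the other, so depleting either lowers output. Piwi4 and Piwi6 appear largely dispensable, although an 80% knockdown cannot exclude a minor role.

Could fewer reads simply mean less virus? Replication would have to fall severalfold, which is unlikely after removing small RNA factors, and your luciferase control shares the transfection treatment. Viral 21-nucleotide siRNAs in the same libraries will give you a convenient readout of this.

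Next, split your reads by strand and look for those nucleotide biases and ten-nucleotide 5′ overlaps. Choose peptides unique to each protein, particularly distinguishing Piwi5 from Piwi6, and validate the antibodies on knockdown lysates. Then immunoprecipitate from infected cells and sequence the bound RNAs, expecting antisense enrichment with Piwi5 and sense enrichment with Ago3.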